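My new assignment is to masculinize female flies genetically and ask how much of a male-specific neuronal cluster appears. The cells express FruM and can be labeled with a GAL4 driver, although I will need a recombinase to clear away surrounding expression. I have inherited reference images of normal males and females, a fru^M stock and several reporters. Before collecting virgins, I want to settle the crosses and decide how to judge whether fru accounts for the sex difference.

I should test sufficiency in fru^M/fru^4-40 females and treat the second fru allele as a variable. Crossing fru^M straight to a reporter would be quicker, but it yields fru^M/+ daughters. For Tk-GAL4 neurons, those are incompletely masculinized, whereas females with fru^M over the deficiency match males in number and gross shape. Each has one FruM-producing copy, as does a +/fru^4-40 male with normal neurons, so counting copies would mislead me. The mechanism is unknown, and the evidence covers one neuronal class. I will need a pilot to see whether my cluster has a shortfall and how large it is.

1. I will put the deficiency into the reporter stock now. Since fru is on the third chromosome, any transgenes there may have to be recombined with it.

2. I will choose a recombinase outside the locus, such as Otd-nls:FLPo for brain cells. The fru^FLP knock-in is hypomorphic and cannot stand in for either wild type or a null. Projections and FruM staining will establish cell identity.

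3. I will raise +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal effects of the alleles themselves. Females without fru^M will give the baseline, and fru^F/fru^4-40 males will test necessity. Any fru^M/+ females will stay in their own group.

4. I will count cells per hemibrain and compare complete genotypes by ANOVA with Tukey's test, noting faint cells because a neuron can lose its label and still exist. Then I will trace the neurons, register them to a standard brain and compare the volumes of their main projections.

5. If heterozygotes come up short, I will look at the deficiency females before blaming doublesex. Recovery there implicates the allele combination. A remaining gap makes dsx more plausible, as with P1, which is not masculinized even over the deficiency.

Even a perfect anatomical match would leave male-like behavior to be tested separately.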